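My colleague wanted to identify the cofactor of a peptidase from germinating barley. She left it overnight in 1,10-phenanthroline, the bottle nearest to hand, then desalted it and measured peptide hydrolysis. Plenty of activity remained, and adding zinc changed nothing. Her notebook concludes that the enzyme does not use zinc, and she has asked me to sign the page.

That conclusion is premature, because chelators are not equivalent. In collagenase T's peptidase domain, phenanthroline losses persist despite zinc, calcium or both, while EDTA losses reverse with the pair. Substantial activity also outlasts overnight chelation, making rescue only a few-fold.

Barley may differ, since findings vary among laboratories and phenanthroline is often reversible elsewhere. She should check by running overnight EDTA, phenanthroline and mock treatments, desalting, and testing each with buffer, zinc, calcium and both. She should then adopt whichever chelator allows better recovery against the supplemented mock, without demanding a zero baseline.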